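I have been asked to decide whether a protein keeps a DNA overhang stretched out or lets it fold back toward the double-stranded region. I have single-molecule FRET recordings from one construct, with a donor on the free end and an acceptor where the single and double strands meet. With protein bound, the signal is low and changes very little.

Such traces arise whenever the dyes stay apart, whether the tip points outward or visits the duplex somewhere away from the acceptor. I cannot yet tell which is happening. Moving the acceptor four or five base pairs puts it nearly on the opposite helical face and can expose much larger excursions. I will keep the tip donor and compare acceptors at the junction and about four and eight base pairs inside, reading individual traces under identical conditions. Until then, I can report only that I detected no close approach between these labels.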